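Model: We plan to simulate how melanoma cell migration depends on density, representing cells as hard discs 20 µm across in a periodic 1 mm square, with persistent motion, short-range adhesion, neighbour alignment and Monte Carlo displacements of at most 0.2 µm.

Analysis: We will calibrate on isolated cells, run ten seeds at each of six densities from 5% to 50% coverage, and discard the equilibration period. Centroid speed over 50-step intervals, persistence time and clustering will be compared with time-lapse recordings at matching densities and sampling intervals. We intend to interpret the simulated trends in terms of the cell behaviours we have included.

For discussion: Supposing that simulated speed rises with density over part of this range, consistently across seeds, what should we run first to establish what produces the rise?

Our speed is a net displacement over 50 steps, so it can rise either because cells move farther per step or because their paths become straighter. Alignment could do both, since neighbours heading the same way block each other less and smooth out each other's turns. That makes it the natural candidate, provided the update rules are not supplying extra motion.

In some models, crowding creates speed because overlapping cells are pushed apart, or because changing shapes shift their centroids. Our discs cannot deform, and with ordinary hard-disc moves an overlap is simply rejected. A 0.2 µm step is also only a hundredth of a diameter, so cells cannot jump past one another. Discarding equilibration deals with initial rearrangement, and agreement across ten seeds makes chance unlikely, although it would not expose a bias built into the rules.

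We have not spelled out that a step means one attempted move per cell. However, a fixed total number of attempts would give each cell fewer turns at higher density, which works against the supposed rise. The form of the alignment term matters more. If we sum neighbours' headings without normalizing, additional neighbours strengthen the directional bias automatically. The rise would then come from alignment, but its size would partly reflect our chosen formula. Calibration on isolated cells cannot test that choice, because they have no neighbours. Adhesion should mostly slow cells by resisting separation, although it could help by holding aligned groups together.

We should therefore first rerun the same densities and seeds with alignment switched off and everything else unchanged. We can be fairly confident that speed will then stay flat or fall, which would show that the rise requires our alignment rule. If it survives, adhesion acting with persistence becomes the leading explanation. As the one precaution, we should compare how well neighbouring cells' directions agree in the simulations and the recordings before attributing the same mechanism to the melanoma cells.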